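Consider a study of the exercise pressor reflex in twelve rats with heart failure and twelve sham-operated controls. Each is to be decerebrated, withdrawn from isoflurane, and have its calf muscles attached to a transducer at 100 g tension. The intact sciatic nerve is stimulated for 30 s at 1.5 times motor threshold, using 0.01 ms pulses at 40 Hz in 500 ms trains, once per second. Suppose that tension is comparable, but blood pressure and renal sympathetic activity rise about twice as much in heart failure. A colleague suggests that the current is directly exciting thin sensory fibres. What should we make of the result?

The colleague's concern is reasonable in principle, because the intact sciatic nerve carries group III and IV afferents alongside motor axons. Exciting them electrically would raise blood pressure and renal sympathetic activity without any signal from the muscle, and matching tension would not exclude this.

The question is whether these pulses can reach their thresholds. Large myelinated motor axons are among the easiest fibres to excite. Group III fibres generally need several times motor threshold or more, and unmyelinated group IV fibres need tens of times as much. A pulse of only 0.01 ms further favours large fibres, because thin ones need longer to charge to threshold. At 1.5 times motor threshold, recruitment of thin fibres should therefore be negligible, and repetition at 40 Hz does not bridge the gap, since subthreshold depolarisation largely decays in the 25 ms between pulses. Large spindle and tendon organ afferents will be excited, but they produce little pressor response.

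To explain the result, direct excitation would have to supply a large part of the response and be more effective in heart failure. That requires a severalfold departure from the expected thresholds, which is unlikely with the stimulus set against each animal's own motor threshold. A simple confirmation is to repeat the same stimulation after neuromuscular blockade in the ventilated preparation. The responses should essentially disappear along with the contraction.

The result is best read as an exercise pressor reflex that is exaggerated about twofold in heart failure at comparable tension. Direct stimulation of thin fibres is an unlikely explanation at these settings. The experiment leaves open whether the extra gain arises in mechanically sensitive endings, metabolically sensitive endings or central processing.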